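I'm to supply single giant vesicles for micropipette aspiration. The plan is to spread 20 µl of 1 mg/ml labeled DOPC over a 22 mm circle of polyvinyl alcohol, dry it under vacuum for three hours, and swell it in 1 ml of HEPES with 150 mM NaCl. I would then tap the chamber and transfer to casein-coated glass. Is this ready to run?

Leftover solvent is the obvious concern, but three hours under vacuum covers that.

I'm less sure of the harvest, which assumes that the product is lying there in separate pieces. When a medium makes things grow packed together on their support, shaking is liable to bring the neighbors along too.

My medium is saline. Tapping works in dilute buffer, where DOPC grows as closed spheres, but at this salt concentration it grows as crowded domes attached to the film, and taps dislodge dense clusters. Changes in stiffness or bilayer spacing might explain it, though the cause isn't established. I would have plenty of large vesicles and still spend the session hunting for one that I could aspirate alone.

The plan needs two changes. I'll cut the lipid to 5 µl, about 1.3 µg/cm², spread evenly so that the vesicles grow apart. Then, instead of tapping, I'll gently pipette 200 µl up and down just above the surface and transfer with a cut tip. I'm looking for clean, single vesicles of roughly 10–100 µm. If I find bunches of touching rings, I'll lower the load again.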